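A protein labelled inactive may merely be inefficient, and quantity can make up for inefficiency. At low expression, a potent enzyme can arrest yeast while its active-site mutant allows growth. At high expression both arrest it, probably because the mutant retains a trace of catalysis. Looking only at the second plate would suggest that catalysis doesn't matter.

**Problem**

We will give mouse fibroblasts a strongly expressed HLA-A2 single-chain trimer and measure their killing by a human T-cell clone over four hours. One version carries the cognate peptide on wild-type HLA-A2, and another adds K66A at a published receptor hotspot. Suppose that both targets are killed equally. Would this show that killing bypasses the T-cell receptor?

**Worked answer**

The argument equates a mutation with an absence, although a faint activity in many copies can saturate a response. K66A stands where the enzyme mutant stood, and killing replaces growth arrest. Receptor-dependent killing could therefore be mislabelled as nonspecific.

The result would not show a bypass. K66A disrupts many receptors but leaves others responsive, and it can lower surface expression even when the peptide is tethered. Repeat with V152E, matched to wild type for surface level, and include untransfected fibroblasts. V152E silences two unrelated specificities on hamster cells, but needs validation here, so require background CD107a, IFN-γ and TNF after three hours. If V152E and untransfected targets survive while K66A targets die, leftover recognition is the likely explanation.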